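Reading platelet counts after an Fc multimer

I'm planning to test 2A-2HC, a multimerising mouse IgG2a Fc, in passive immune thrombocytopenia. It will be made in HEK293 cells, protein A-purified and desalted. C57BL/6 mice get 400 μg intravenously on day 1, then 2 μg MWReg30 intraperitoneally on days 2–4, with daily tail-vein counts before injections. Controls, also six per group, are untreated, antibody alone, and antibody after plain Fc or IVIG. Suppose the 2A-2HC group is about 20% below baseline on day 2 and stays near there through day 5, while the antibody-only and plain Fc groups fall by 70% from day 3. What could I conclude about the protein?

You could conclude that 2A-2HC largely prevents antibody-induced platelet loss, and that it probably causes a mild fall of its own.

The day 2 count precedes the first MWReg30 injection, so the antibody cannot explain that 20% drop. Provided the untreated and plain Fc groups are steady then, it follows from the multimer injection. Endotoxin can lower platelets, but a sustained fall in mice generally takes something approaching microgram amounts. Even a poor preparation at 10 EU/mg would deliver only about 4 EU, roughly 0.4 ng, in your dose. With mammalian expression and protein A purification, contamination on the necessary scale is unlikely. Engagement of Fcγ receptors or complement by the multimer is a more plausible cause.

After that, three antibody doses produce essentially no further decline, leaving counts near 80% of baseline against 30% in the unprotected groups. Since plain Fc fails, the protection appears to depend on multimerisation, consistent with high-avidity Fcγ receptor blockade. Report both the early dip and the subsequent protection.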